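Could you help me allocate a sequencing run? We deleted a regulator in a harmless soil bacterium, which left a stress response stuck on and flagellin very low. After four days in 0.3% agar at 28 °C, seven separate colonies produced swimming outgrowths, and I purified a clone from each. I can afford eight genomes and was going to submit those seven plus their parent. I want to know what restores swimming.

I would submit four of your clones, both unselected parents, and two independent wild-type edge isolates.

Those last two matter most. Soft agar can select better spreaders even from motile cells, so a gene mutated in all seven outgrowths could be unrelated to your regulator. Your proposed run could not tell.

1. Grow wild type for four days with the same agar, temperature and lighting. Purify from the edges even if they look unremarkable.
2. Compare every isolate with its own parent, including large deletions.
3. Mark genes altered in both backgrounds as likely plate adaptations, whether or not the substitutions match.
4. Sort what remains by operon and pathway. With the response stuck on, look especially for damage to its various activators.
5. If a recurrent gene stays ambiguous, sequence it alone in more wild-type edge isolates. Two controls miss a gene hit in half of lineages a quarter of the time.

This strategy rests on limited evidence. Check that flagellin returns, then rebuild candidate and shared mutations separately and together, scoring spread early.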